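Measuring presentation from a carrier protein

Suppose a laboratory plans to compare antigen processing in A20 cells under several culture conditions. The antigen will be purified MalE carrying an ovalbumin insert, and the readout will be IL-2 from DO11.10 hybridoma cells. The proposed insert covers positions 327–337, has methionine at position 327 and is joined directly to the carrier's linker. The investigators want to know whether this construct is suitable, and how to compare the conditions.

The construct is suitable as designed. The DO11.10 core begins at ovalbumin residue 329, so the insert starts at P-2, and linker occupies P-3 and P-4.

Losing the native residues at those two positions often matters for this epitope. A free synthetic peptide trimmed to P-2 is about sevenfold less potent, which is why 325–337 is the preferred peptide. In MalE, replacing them with linker ordinarily costs about twofold. This insert, however, has methionine at P-2, which removes the penalty in the carrier. It stimulates as well as an insert with the native flank, and recloning would gain nothing.

The assay follows the ordinary procedure.

1. Verify the construct, including the methionine and the unchanged 329–337 core.
2. Purify the fusion protein, confirm that it is intact and remove endotoxin. Small breakdown fragments should be excluded because they could load onto I-Ad without processing.
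3. Determine its molar concentration and prepare a dilution series extending from no detectable response to the plateau.
4. Incubate equal numbers of viable A20 cells with the series under each culture condition, using the same protein batch and exposure time.
5. Include MalE without an insert and wells without antigen. Also titrate a free peptide under each condition, to reveal changes in presentation that do not depend on processing. Use native, amidated 325–337 for this control, since methionine gives no advantage in free peptide.
6. Wash the cells into a common medium, add equal numbers of DO11.10 cells and measure IL-2 after overnight culture.
7. Fit the curves and compare half-maximal concentrations and plateaus across conditions. A change seen with the fusion protein but not the peptide points to uptake or processing.

No correction for the missing flank residues is needed. The laboratory should proceed with the methionine-containing 327–337 insert.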